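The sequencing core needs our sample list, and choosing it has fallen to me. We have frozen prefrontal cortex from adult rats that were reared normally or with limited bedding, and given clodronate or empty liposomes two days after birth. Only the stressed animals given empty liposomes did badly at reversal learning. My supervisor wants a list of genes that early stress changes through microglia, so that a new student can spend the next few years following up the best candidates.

The tempting filter is to keep genes that differ with stress in the empty-liposome rats and return to normal with clodronate. But every brain in that freezer was injected. Newborn microglia swallow empty liposomes and can be changed by them. A gene that responds only to stress combined with liposomes, or with anesthesia and injection, would pass my filter perfectly. Even the learning deficit might depend on that combination.

Support for this worry is limited and indirect, but deeper sequencing cannot settle it. I need a cohort with uninjected, saline, empty-liposome and clodronate animals under both bedding conditions, reared together so that treatment is not confounded with cohort.

For behavior first, and then each gene, I will subtract the normally reared mean from the stressed mean within treatment and sex. I will compare those effects through interaction contrasts with confidence intervals. The student should get genes whose stress effect is similar across all three controls and shrinks with clodronate. Effects found only with empty liposomes suggest a vehicle interaction, and those shared only with saline point to the procedure.

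If we must sequence now, I will label the list as stress effects in liposome-injected rats that may require the vehicle or injection.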